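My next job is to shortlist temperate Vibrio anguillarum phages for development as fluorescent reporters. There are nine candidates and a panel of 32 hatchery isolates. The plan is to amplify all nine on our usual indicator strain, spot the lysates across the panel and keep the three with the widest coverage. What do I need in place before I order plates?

Above all, I need a second propagation strain. With these phages, the strain that produces a lysate can change its spot range severalfold. Some stocks stay narrow, but ranking on our indicator alone could make me discard a good candidate.

Could sequencing save me the work? No, since stocks can differ with identical genomes, after CsCl purification, and when their hosts have matching annotated restriction-modification systems. Most likely the particles pick up something non-genetic from the host, perhaps methylation.

So I'll plaque-purify each candidate and grow it on both strains, giving eighteen stocks. I'll bring them all to 10^8 PFU/mL, spot 10 μL on triplicate lawns and score zones as clear, turbid or absent, with one row per stock.

A reporter needs more than a zone, which can form without phage replication. I'll add serial dilutions and uninfected lysates of both hosts, and write "inhibition" wherever zones never resolve into plaques.

I'll order plates for eighteen stocks plus controls, and shortlist each phage together with its propagation strain.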